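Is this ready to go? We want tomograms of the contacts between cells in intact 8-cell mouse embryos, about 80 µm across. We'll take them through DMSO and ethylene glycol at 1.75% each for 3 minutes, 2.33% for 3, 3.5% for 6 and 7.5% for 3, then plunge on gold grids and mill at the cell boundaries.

People will mention osmotic shock, but your gradual loading addresses that. The high final dose also invites a question, because a protective additive can exceed what a specimen needs without ever failing a quality check. That happens when a recipe follows a sample down in size. Isolated blastomeres vitrify at 2.33% of each, though not at 1.75%, so giving them 7.5% wastes contrast and probably hurts alignment.

Your specimen hasn't become smaller, however. Heat must still escape from a whole 80 µm embryo, which is exactly what the 7.5% recipe is meant for. Separating the cells to permit a lower dose would destroy the contacts you want to see. Run all four baths as written, and plunge from the last.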